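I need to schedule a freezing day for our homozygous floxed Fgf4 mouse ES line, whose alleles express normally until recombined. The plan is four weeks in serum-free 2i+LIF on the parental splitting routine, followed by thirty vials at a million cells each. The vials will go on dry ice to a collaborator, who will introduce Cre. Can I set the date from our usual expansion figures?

An engineered line, a minimal medium and a borrowed growth rate make me pause. If cells have lost something that matters only over long periods, the forecast drifts further off with every passage. Fgf4-null cells can slow severely in extended serum-free 2i+LIF, MEK inhibitor notwithstanding, and the cause isn't known. They should be maintained with 10% fetal bovine serum until at least a day before use.

But that requires FGF4 to be gone. My cells won't meet Cre until they have left the building, so throughout this expansion they will make FGF4 as the parent does.

I'll keep them serum-free, work back from thirty million cells using our usual fold expansion, and book the freezing day accordingly.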